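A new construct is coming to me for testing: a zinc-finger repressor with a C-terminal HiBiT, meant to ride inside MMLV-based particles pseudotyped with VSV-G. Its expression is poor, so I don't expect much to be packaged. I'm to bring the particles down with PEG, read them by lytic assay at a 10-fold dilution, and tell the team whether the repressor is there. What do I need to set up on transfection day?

I need a second set of dishes making the same particles with untagged repressor. Once concentrated, these particles give lytic signal without HiBiT, and neither buffer nor plain medium from untransfected cells would show me that. It's around a hundredth of what tagged VSV-G gives, which could be everything I get from such a scarce cargo. I won't know the fraction until I measure it.

So I'll make three independent preparations with the tag and three without, all given the same PEG treatment. I'll read equal volumes beside buffer at my 10-fold dilution, and also neat and at 100-fold. If yields look uneven, I'll check p30 by ELISA, but I'll compare the luminescence unscaled, since I can't assume that background follows particle number.

If the untagged readings are negligible, I can proceed. If they're substantial, they become my baseline, and I'll say the repressor is there only when the tagged readings clearly exceed their spread and a blot confirms it. Otherwise, I'll tell the team it was not detected above untagged background.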